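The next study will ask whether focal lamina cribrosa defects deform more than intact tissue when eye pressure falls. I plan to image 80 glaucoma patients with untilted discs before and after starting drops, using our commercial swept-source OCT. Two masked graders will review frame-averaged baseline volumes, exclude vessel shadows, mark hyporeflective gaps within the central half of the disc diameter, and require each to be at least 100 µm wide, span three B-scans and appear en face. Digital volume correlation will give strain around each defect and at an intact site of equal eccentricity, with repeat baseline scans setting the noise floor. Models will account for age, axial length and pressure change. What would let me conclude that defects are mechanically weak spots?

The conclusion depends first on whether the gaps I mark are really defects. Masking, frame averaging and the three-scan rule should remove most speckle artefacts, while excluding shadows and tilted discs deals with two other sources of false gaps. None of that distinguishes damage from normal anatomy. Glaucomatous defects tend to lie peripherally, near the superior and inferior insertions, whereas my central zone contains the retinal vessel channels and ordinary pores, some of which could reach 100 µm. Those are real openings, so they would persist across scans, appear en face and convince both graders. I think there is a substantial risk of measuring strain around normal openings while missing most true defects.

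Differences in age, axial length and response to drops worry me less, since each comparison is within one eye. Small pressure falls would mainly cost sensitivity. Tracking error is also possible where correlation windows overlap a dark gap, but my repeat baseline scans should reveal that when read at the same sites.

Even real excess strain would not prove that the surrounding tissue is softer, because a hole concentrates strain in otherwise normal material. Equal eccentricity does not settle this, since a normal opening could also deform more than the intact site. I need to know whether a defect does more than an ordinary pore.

Would grading further out give me more trustworthy defects, or just more dark gaps? At the insertion, the lamina lies beneath the rim and beside dense scleral collagen, so weak signal there could be optical, and the surrounding tissue would be harder to track. My central zone stays well clear of that border. It will yield fewer defects and limit my claim to central ones, but its main ambiguity, normal openings, can be handled within the scans I already plan to collect.

I will therefore keep the grading zone and the paired design. The graders will reject gaps that can be traced into a vessel, and I will also read strain around normal pores of the nearest available size. If strain around defects exceeds that at matched intact sites by more than repeat-scan noise, grows with the pressure fall and is not matched by ordinary pores, I can call central defects weak spots in the structural sense. Whether the tissue itself is softer will remain open.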